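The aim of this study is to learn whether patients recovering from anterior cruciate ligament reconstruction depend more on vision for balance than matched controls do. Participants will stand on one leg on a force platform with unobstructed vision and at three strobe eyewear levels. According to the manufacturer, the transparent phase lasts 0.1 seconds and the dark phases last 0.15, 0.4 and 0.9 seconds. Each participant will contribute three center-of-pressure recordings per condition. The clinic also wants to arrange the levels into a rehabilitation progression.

Coding of conditions. Eyewear level will be an unordered factor. With durations in seconds, occluded fraction equals dark / (transparent + dark), and flicker frequency equals 1 / (transparent + dark). Our levels are therefore 60% at 4 Hz, 80% at 2 Hz and 90% at 1 Hz. Because occlusion rises as frequency falls, a slope across levels cannot be read as dependence on vision. It could even be flat in patients who are strongly affected at every level.

Expectations. We expect controls to sway substantially faster than at baseline, with little difference among levels, since healthy single-leg sway on a firm surface plateaus by about half occlusion. In chronic ankle instability, faster flicker may produce more sway than slower flicker. That pattern is tentative and may not apply to knees, so we specify no ordering for patients.

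Allocation. Condition order will be counterbalanced within each group. All failed attempts will be recorded, because repeats give less stable participants additional practice and fatigue.

Outcome. The primary measure will be total center-of-pressure velocity, averaged over the three recordings. Change from unobstructed vision will be calculated as 100 × (condition − baseline) / baseline. Raw velocities will also be reported.

Model. A mixed model will include group, level, their interaction and testing position, with a random intercept for participant. We will test the interaction before any pooling, using two-sided contrasts. Group differences will be reported at each level with confidence intervals and Holm-adjusted p-values.

Progression. One level will be called harder than another for a group only if that group's measurements show it. A preliminary pilot will include eyes-open and eyes-closed trials as references. If the levels do not separate, we will pilot flicker-free dimming or progressively softer foam for the clinic.

Interpretation. Differences among levels will not be attributed to occlusion alone. That claim would require varying occlusion and frequency independently.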